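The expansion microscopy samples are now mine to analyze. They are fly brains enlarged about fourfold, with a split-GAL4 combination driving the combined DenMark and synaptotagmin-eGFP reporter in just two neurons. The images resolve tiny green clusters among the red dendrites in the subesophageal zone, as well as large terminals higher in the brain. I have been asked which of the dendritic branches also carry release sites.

I cannot name any until I have seen this reporter without a driver. It may produce subesophageal GFP independently of Gal4, which neither finer resolution nor a two-cell driver would prevent. The evidence is thin, so I will test our stock by staining, expanding and imaging reporter-only progeny alongside experimental brains at identical settings. I will accept clusters only where they follow membrane-mapped branches in single sections and clearly exceed the variation among controls. Blank controls would dismiss the worry. Meanwhile, I will mention the clusters and call local output unproven.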